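Mood induction is meant to reveal how feelings influence decisions. Experimenters play an emotional clip before each block of choices, and participants keep reporting the intended mood. Nevertheless, the effect on their choices can shrink steeply after the first block. The reason is unknown.

Long-term chromate dosing is meant to model chronic exposure. Yet dividing lung cells can settle at a chromium content well below their first-day level, although dosing continues and their growth is reduced. This too is unexplained. In each case, one lasting sign of treatment conceals the decline of another.

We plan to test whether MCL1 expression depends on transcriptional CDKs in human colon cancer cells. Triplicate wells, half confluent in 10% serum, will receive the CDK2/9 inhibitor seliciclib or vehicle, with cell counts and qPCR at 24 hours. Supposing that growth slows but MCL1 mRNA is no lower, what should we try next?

A lone measurement after lengthy treatment cannot distinguish an absent response from one that came and went.

| Part | Mood | Chromate | Our cells |
|---|---|---|---|
| Ongoing challenge | Clips | Redosing | Seliciclib |
| Reassuring sign | Reported mood | Reduced growth | Reduced growth |
| What may fade | Shift in choices | Chromium content | Fall in MCL1 |

We could thus dismiss a sensitive gene as unresponsive. The comparison suggests no common mechanism, but in these cells MCL1 mRNA can fall at four hours and regain or exceed control by 24. This happens even while phosphorylation of CDK9's target, polymerase II Ser2, stays low. Over days, phosphorylation itself can recover, as in zebrafish given fresh flavopiridol daily. Constant drug guarantees neither constant inhibition nor a constant transcript response.

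Before raising the dose, repeat the experiment with RNA and protein collected at four hours, an intermediate time and 24 hours. Measure MCL1, phospho-Ser2 and total polymerase II against time-matched vehicle wells, and judge the response from the earliest clearly inhibited sample.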